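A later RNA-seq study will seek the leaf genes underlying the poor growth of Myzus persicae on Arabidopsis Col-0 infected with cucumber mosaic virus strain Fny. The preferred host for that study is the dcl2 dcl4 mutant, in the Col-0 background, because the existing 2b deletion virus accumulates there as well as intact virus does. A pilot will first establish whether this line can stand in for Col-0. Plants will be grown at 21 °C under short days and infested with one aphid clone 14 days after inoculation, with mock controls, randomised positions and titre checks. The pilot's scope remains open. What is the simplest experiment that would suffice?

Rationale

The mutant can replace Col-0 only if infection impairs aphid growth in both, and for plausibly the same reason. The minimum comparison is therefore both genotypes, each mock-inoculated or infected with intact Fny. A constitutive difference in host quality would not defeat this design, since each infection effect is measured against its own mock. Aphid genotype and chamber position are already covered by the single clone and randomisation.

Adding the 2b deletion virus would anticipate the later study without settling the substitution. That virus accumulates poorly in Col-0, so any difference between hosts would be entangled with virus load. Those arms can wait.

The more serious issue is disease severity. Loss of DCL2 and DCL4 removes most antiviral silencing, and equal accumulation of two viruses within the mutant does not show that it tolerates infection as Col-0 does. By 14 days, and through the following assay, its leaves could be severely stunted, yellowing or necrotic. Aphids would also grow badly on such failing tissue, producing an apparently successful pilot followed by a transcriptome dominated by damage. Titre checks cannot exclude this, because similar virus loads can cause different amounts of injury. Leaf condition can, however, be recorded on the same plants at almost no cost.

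Yet could two equally sound-looking leaves slow aphids for different reasons? One might discourage feeding while the other supplies harmful sap. Removing most antiviral small RNAs changes the setting in which the viral silencing suppressor acts, so the same defences cannot be assumed in both hosts. Weights, titres and symptoms could all agree while the RNA-seq pursued a response absent from infected Col-0.

The pilot will accordingly compare the cause of poor growth across the four groups, with leaf condition noted. Nymph growth will be measured over five days and again after transfer to healthy Col-0. Separate adults, about fifteen per group, will provide 12-hour electrical penetration graphs. Reduced phloem ingestion relative to mocks, followed by recovery, points to deterrence. Normal or greater ingestion with a lasting growth deficit points to toxicity, and mixed outcomes settle neither. The mutant will stand in for Col-0 only if it reproduces the feeding and recovery pattern as well as the growth penalty.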